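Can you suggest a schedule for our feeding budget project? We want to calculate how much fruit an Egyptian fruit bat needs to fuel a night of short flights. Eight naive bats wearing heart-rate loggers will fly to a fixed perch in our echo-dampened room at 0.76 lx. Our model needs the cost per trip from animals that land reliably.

Put lit training first. Despite echolocating, novices started at 0.76 lx stay below 80% success after around 100 trials, and their misses would inflate your fruit requirement per completed trip.

Work at 28 lx until each scores at least 80% two days running. Add some 90 lit trials, as skipping them may or may not work. Then retrain at 0.76 lx without moving the perch, and they'll soon requalify. Collect your energy data only after that, logging the remaining misses and repeat approaches separately.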